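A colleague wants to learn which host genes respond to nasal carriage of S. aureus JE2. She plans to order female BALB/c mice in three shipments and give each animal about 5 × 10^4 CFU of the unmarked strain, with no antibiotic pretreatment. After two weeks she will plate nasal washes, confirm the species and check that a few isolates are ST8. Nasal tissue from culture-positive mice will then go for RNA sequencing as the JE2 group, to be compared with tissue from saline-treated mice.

The ST8 result is all that connects these colonies to JE2, and it rests on seven conserved genes. Mice dosed this way can yield a different ST8 strain and no detectable JE2, probably because a resident strain excludes the newcomer. Her expression data could therefore describe carriage of something she never gave.

She should culture noses and feces as each shipment arrives, saving the isolates and a sample of each inoculum. If carriers turn up, excluding or separating their cages is worth trying. The saline mice should come from the same shipments, live in their own cages and be cultured too, since screening can miss carriage.

At harvest, she should freeze the tissue and sequence the spa repeat region of 14 random colonies per mouse. She should compare these with verified stock, the inoculum, and any arrival or control isolates. A shared type or unknown baseline calls for whole-genome comparison.

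The RNA sequencing should wait for those results. Only mice with colonies matching JE2, where that strain is absent from arrival cultures and controls, belong in the JE2 group.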